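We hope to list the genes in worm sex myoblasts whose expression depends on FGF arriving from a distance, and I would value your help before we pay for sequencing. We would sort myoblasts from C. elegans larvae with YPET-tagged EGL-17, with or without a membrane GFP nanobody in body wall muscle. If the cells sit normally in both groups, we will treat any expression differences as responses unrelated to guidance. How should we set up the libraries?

Change the animals before making libraries. That nanobody does not visibly capture YPET-tagged EGL-17 in muscle, and myoblast position stays normal although guidance requires dispersal. You would have no grounds for calling either group deprived, so neither changed nor unchanged genes would answer your question.

For blocked dispersal, use endogenous egl-17::mNG::nlg-1TM, which disrupts migration in essentially all myoblasts. Include the activity control of expressing tethered ligand in muscles touching the myoblasts of otherwise wild-type worms, where it disrupts migration as free ligand does.

For reduced dispersal, express the receptor EGL-15(5a) in body wall muscle of egl-17::mNeonGreen animals. Measure myoblast ligand by spinning disk against no-sink controls of the same stage and position, so that you can relate expression to exposure. About half the cells will be misplaced. The correctly placed ones also contain less ligand, so they cannot serve as your normally exposed reference.

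Prepare stage-matched libraries from tether, sink and freely secreting egl-17::mNeonGreen animals, use the last as the reference, and leave out the nanobody samples.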